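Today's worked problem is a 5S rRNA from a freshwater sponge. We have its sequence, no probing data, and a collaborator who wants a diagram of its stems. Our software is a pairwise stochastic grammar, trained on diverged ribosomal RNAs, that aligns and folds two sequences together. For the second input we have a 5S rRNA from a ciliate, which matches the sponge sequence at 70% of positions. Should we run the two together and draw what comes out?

Yes, we should. You would hesitate if the inputs were identical. A grammar trained on diverged homologs can apparently learn to take conservation as a sign of pairing, so when even the loops match perfectly, it calls extra pairs without recovering more true ones. But look at our identity, which is 70%. These sequences differ enough for conservation to be informative, and they sit comfortably within the useful range of about 55–80%. So we fold them together as usual and send our collaborator the sponge structure, labeled as a prediction.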